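When does silence mean that nothing happened? A T cell can recognise a normal cell and discharge its granules while making almost none of the cytokine TNFα, probably because cytokine production takes stronger stimulation. A TNFα screen then overlooks real recognition.

In saturation-transfer NMR, part of a sugar can touch a protein yet be missing from the contact map. Its spectral lines have become too broad to see, probably through exchange between bound and free states. Both methods require the event plus something else.

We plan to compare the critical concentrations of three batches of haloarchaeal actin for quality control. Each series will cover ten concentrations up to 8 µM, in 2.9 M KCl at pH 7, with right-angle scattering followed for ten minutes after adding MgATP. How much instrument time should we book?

The booking assumes that assembly guarantees a signal. But polymer must also scatter appreciably, just as recognition must be strong and lines narrow. Five hours of traces could make three good batches look inactive. Waiting alone may not help: a haloarchaeal actin that pellets with ATP can remain optically silent for three hours without a crowding agent.

Schedule a half-day pilot at 8 µM, with and without 17.6% PEG 8000, including ADP and protein-free controls. That dose comes from one protein, so adjust it until only ATP gives a clear signal. Then incubate all series in tubes for three hours at 37 °C, booking just enough time for endpoints and later plateau checks. Reserve the ultracentrifuge too, since PEG-free pelleting should give similar values.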